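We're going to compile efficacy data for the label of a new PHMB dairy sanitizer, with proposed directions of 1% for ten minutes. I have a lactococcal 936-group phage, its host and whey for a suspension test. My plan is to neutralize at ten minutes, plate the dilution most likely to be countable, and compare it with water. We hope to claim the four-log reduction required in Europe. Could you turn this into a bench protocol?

A figure from that one plate could put four logs on the label of a product that leaves substantial infectious phage. A PHMB sanitizer can make these phages' titers rise and fall across times and dilutions, possibly by clustering them so that several produce one plaque. The evidence comes from a single formulation, so find out how yours behaves as follows.

1. Mix 10 µL lysate with 90 µL water and 100 µL 10% whey for 2 minutes, aiming at roughly 10⁷ plaque-forming units (PFU) per mL.

2. Add 800 µL product to give final concentrations such as 0.5%, 1% and 2%, preparing each at 1.25 times its final strength. Give the control water.

3. Just before addition, and 2, 10, 20 and 30 minutes afterward, pipette 20 µL into 980 µL neutralizer. Start with M17 broth plus 3% Tween 80, 3% sodium thiosulfate, 0.3% L-cysteine and 0.3% L-histidine.

4. Alongside these tubes, inoculate already neutralized product and water with equal phage. If recovery from the product is clearly worse, improve neutralization and redo the test. Quote no kill figure without this check.

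5. Plate consecutive tenfold dilutions in double-layer agar, extending beyond the first predicted blank.

6. Find each titer individually as plaques × 50 ÷ (mL plated × dilution), writing a hundredfold dilution as 0.01. Divide the pre-addition titer by five to match the final volume.

7. Compare titers across dilutions and over time, as this determines what you may report. If they rebound or disagree by more than the water control does, file only minimum survival, taken from the highest well-supported titer at or after ten minutes. If they are consistent, file log₁₀(control titer ÷ treated titer) as a reduction in PFU.

Put forward a four-log PFU reduction only when neutralization passes and consistent titers reach that mark. If survivors at 1% clearly exceed 0.01% of the water control, drop the proposed directions and test another dose or contact time.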